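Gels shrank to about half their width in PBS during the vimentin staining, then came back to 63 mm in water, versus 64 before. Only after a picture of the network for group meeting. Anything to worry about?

No, that's normal. Salt in PBS screens the charges that keep the gel swollen, so it shrinks to about half its width and recovers in water. The difference between 63 and 64 mm is under 2%, about the error of measuring a gel with a ruler.

Go ahead and take your picture. Blot the gel and put it cell side down on poly-lysine-coated glass, with a drop of water on top to prevent drying. A maximum projection of a short z-stack should show the vimentin network nicely. For the scale bar, use 63 mm divided by the gel's original cast width as your expansion factor.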